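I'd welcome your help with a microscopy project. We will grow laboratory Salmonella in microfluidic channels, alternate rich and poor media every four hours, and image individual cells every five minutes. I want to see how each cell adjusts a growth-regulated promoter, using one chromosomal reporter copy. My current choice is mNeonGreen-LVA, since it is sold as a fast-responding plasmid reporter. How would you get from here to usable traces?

I would make mNeonGreen with the slower ASV tag your first candidate. In one Salmonella strain grown in rich medium, LVA and AAV reporters are visible from plasmids but undetectable by plate reader as single copies. Whether a microscope would also miss them is unknown, and findings are mixed across labs, so test it on yours. The ASV version gives up a little under half its brightness and has a half-life of around an hour.

I would drop LVA regardless. On plasmid-borne mNeonGreen it is no quicker than AAV and gives about twice the cell-to-cell variation of untagged protein, which is unwelcome in single-cell work.

Put untagged, ASV and AAV versions at your locus. Image three independent cultures of each, plus nonfluorescent cells, in both media at exposures the cells tolerate. Confirm that the untagged cells stand out. Then block translation and follow the tagged-to-untagged ratio for three hours, since untagged protein can keep brightening.

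If AAV cells are clearly visible, pick whichever decay fits your switches. If only ASV is visible and it keeps pace, load the channels with that strain.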